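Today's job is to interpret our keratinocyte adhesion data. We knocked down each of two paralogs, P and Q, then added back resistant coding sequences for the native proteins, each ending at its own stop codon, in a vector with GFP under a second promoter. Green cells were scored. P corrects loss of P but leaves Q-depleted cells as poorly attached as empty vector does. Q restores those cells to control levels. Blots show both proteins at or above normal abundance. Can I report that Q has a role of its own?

A failed cross-rescue in green cells makes me check where the fluorescent protein sits. When it is fused to the paralog, it can leave enough activity for self-rescue and too little for replacing a relative. In that case I would have to repeat the experiment without the tag.

Here GFP comes from its own promoter, and P ends at its own stop codon. Nothing is attached to P, so there is no tag to interfere, and I can read the experiment in the ordinary way.

The usual controls are in place. Adding Q back corrects the defect, which ties the phenotype to loss of Q and shows it is reversible. P rescues its own knockdown, so the construct makes working protein. The blots give me no reason to suspect a shortage.

I'll plot each add-back against empty vector and control cells, with the variation between independent experiments, and report: "P did not replace Q at the expression level tested, supporting a Q-specific function in keratinocyte adhesion." That claim covers this direction and this readout. No new constructs are needed.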